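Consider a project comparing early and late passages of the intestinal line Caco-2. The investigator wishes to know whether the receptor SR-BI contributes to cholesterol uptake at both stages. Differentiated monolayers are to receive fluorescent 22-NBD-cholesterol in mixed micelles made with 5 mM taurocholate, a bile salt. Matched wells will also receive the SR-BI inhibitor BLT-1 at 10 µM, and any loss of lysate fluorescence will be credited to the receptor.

The choice of label largely decides this experiment. In differentiated Caco-2 cells supplied with such micelles, NBD uptake is insensitive to BLT-1, although uptake of 21-methylpyrenyl-cholesterol falls by more than half. A flat NBD result thus cannot exclude the receptor, and further replication does not help.

Supply the pyrene probe at 5 µM, with and without inhibitor, at each passage. Rinse with buffer containing 2 mM taurocholate, lyse in 0.5% SDS, and read at 330/400 nm excitation/emission against standards in lysate. Entry through SR-BI is the probable reason for the response, so confirm that knockdown weakens the inhibition before naming the target.

Laboratories have reached differing results with NBD. Its uptake can decline after SR-BI deletion in mouse macrophages, or in Caco-2 cells exposed to roughly 50–100 µM ezetimibe, an inhibitor of the transporter NPC1L1. It should serve as a passive control only after local testing with ezetimibe and knockdown of either protein.

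Base the passage comparison on the pyrene probe, and size it from that probe's effect and variance.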